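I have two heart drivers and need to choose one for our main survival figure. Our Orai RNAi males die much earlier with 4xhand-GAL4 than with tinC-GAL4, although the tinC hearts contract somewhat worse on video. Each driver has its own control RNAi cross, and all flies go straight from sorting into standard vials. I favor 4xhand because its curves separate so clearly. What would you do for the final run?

Earlier death with a milder heart defect points to something outside the heart. Look at the wings. Orai knockdown under 4xhand-GAL4 can leave them torn or blistered, probably because hand is also expressed in wing hearts, and those flies may get stuck. Your controls do not share this handicap, so the gap may be about 2.5 times the cardiac effect.

For the final run, cut both wings near the hinge on eclosion day in knockdown and control males alike, however healthy the wings appear. Use equally brief CO₂ for all. Set up at least three independent cohorts of about 30 per genotype, with no more than ten per vial at 25 °C, and count deaths at food changes every three days.

Base the figure on the clipped control median minus the clipped knockdown median. Show tinC-GAL4 beside it, since that driver spares wings and should roughly agree. Evidence for the size of the inflation is limited, so retain unclipped groups to measure it. Agreement between drivers supports a cardiac cause, although clipping cannot exclude other tissues.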